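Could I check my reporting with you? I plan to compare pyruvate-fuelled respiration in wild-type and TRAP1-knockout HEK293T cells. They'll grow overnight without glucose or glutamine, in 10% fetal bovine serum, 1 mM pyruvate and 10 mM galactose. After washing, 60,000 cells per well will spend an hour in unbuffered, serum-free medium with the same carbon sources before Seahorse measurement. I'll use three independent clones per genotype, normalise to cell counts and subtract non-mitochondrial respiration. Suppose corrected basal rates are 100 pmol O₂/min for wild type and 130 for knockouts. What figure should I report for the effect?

The arithmetic is (130 − 100)/100, or a 30% increase. What needs examining is whether that increase can fairly be described as pyruvate-fuelled when galactose is also present.

Galactose could matter by supplying extra fuel to one genotype. However, it enters glycolysis slowly through the Leloir pathway, whereas 1 mM pyruvate is directly available to mitochondria, and any galactose carbon oxidised there arrives as pyruvate anyway. At about 2.5 O₂ per pyruvate, the knockout rate needs roughly 3 nmol of pyruvate per hour, against roughly 180 nmol in a typical 96-well assay volume. Pyruvate will therefore not run short and force a switch to galactose.

Alternatively, wild-type cells might obtain more glycolytic ATP from galactose and so need to respire less. At roughly five ATP per O₂, the gap represents up to about 150 pmol ATP/min. Covering that would require wild-type cells to convert about 75 pmol/min more galactose to lactate than the knockouts do. That is a substantial flux for a sugar chosen because it supports so little glycolysis, making this an unlikely explanation. The shift towards oxidative metabolism is the intended condition for both genotypes. Serum contributes a little glucose and glutamine overnight, but washing and the serum-free hour should leave little carry-over.

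The figure to report is 30% higher basal mitochondrial respiration in TRAP1-knockout cells, or 1.30 times wild type, in medium containing 1 mM pyruvate and 10 mM galactose without glucose or glutamine. The absolute rates, 130 versus 100 pmol O₂/min at equal cell number, should accompany it, with uncertainty calculated across the three clones per genotype. No correction for galactose is needed.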